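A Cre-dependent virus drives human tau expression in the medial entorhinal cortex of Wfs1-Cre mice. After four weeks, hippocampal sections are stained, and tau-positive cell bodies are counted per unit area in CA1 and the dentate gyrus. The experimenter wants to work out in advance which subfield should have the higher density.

These counts arise when transduced neurons pass tau to their targets. Cre determines which cells can express tau, but needle position determines which of those receive virus. Dorsal Wfs1 neurons project to CA1, while deeper ones may include dentate-projecting cells, although that explanation is unproven. A prediction therefore needs depth as well as genotype.

Define D as CA1 density minus dentate density. At AP −4.85 and ML +3.45 mm, predict positive D for DV −3.3 and, more tentatively, negative D for DV −3.7. Check both depths with a reporter, and analyze them separately.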